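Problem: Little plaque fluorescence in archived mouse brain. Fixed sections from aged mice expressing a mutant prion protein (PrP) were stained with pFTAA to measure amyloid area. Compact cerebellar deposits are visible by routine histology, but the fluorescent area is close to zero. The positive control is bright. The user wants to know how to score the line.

Do not score it as amyloid-free yet. Oligothiophenes such as pFTAA can miss true PrP cores, as happens in human F198S cerebellum, where they label surrounding material that is probably amyloid-β. Whether your mice behave similarly needs its own pilot.

Stain consecutive sections with thioflavin S, pFTAA, and antibodies to mid-region PrP and amyloid-β. If thioflavin-positive, PrP-positive cores lack pFTAA signal, measure them with thioflavin, excluding any amyloid-β rims. Divide core area by sampled area and multiply by 100. If pFTAA reproduces the cores, it remains usable.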